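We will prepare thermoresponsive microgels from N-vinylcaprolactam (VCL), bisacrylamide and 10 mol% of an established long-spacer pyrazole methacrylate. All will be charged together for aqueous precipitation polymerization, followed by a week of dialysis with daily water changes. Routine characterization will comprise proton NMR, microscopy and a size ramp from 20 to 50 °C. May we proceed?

Leftover monomer in the spectra is the obvious concern, but your long dialysis addresses it.

I also paused over the simultaneous start of a rapid, hydrophobic monomer and a slower partner, since the rapid one can monopolize the particles. With short-spacer pyrazole methacrylamides, this can leave uniform spheres that contain almost no VCL and don't respond to heat. It probably depends on hydrophobic rings lying close to the growing backbone.

Yours, though, is a long-spacer methacrylate. These enter the particles in proportion to their feed between 5 and 15 mol%, and your loading lies well inside that range. There is no reason to delay its addition or use less. Charge everything together at 10 mol%, dialyze, and characterize the product as proposed.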